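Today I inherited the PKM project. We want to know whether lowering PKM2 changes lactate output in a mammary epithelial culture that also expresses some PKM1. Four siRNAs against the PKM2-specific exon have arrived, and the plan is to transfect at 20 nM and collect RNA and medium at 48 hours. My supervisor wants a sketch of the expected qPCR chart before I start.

I shouldn't draw PKM1 fixed at 100%. Despite lacking the target site, it could reproducibly climb with one siRNA, drop with another and hold steady with a third. I'll sketch PKM2 well down and PKM1 uncertain in both directions, generally nearer control. Only a pilot can supply the numbers. For each siRNA, I'll assay both isoforms across three independent transfections, calculate 2^(−ΔΔCt) against the non-targeting control, and compare lactate with both levels and their ratio. What I'm probably creating is a skewed PKM2/PKM1 balance.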